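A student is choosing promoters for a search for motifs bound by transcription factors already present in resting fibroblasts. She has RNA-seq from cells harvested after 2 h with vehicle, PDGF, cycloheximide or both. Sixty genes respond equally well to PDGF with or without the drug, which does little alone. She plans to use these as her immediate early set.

**Is her set ready?**

No. It may include second phase genes that were inhibited early and caught up, probably because cycloheximide activates stress kinases and blocks repressor synthesis. A quiet drug-only control cannot exclude this.

**What should she add?**

She should repeat all four conditions when each gene first rises, often at 1 h, and calculate inhibition from linear values: 1 − (combined − vehicle)/(PDGF − vehicle).

**Which promoters qualify?**

By working convention, she keeps genes inhibited less than 20% from onset onward. Early losses of 20–80% indicate probable second phase genes, despite later recovery.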